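When a tagged yeast protein lingers after auxin is added to trigger its destruction, it is easy to conclude that the cells need more auxin receptor. They may already have too much. Excess receptor can worsen depletion, possibly by holding the target and the degradation machinery apart. More generally, an ingredient can be essential and still have a best dose that is far below the attainable maximum.

**A protocol for review.**

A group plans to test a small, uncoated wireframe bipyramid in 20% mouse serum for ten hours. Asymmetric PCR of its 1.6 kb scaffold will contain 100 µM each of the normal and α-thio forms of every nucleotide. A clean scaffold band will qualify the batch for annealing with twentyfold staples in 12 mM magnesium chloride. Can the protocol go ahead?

The protocol commits to a large dose and approves it by an intermediate product. If function declines before production does, such a check will pass an overdosed batch. Here the thio nucleotides stand in for the receptor, and serum survival for successful depletion. The group would obtain its band, see the particles degrade, and perhaps respond by substituting still more.

The mixture needs changing first. A 50% share permits synthesis but gives poor folding, for which weaker base pairing is a plausible, unproven explanation. The generous staple excess is unlikely to compensate, since even 35% leaves scaffold unfolded and extra staples bring no visible improvement there. Reduce each α-thio-dNTP to 40 µM and raise each normal dNTP to 160 µM. This lies within the 15–20% optimum, where about half the particles last ten hours instead of a quarter. Approve batches by comparing their folding with an unmodified control under the microscope, and lower the share if loose scaffold is more frequent.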